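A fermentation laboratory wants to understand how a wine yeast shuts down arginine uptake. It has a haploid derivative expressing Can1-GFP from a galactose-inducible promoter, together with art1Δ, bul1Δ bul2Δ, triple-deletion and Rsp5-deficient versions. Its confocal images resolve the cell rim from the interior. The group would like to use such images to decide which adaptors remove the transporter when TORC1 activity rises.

Most people would grow the cells on proline to keep TORC1 quiet, then add cycloheximide. To see why this can fail, consider how the signal arises.

Once new transporter stops arriving, surface fluorescence changes according to a simple balance:

Net loss = Bul1/2-driven uptake + Art1-driven uptake + other uptake − recycling.

A deletion has a clear effect only when it removes the dominant term. In Σ1278b cells on proline, cycloheximide makes the third term large enough that even the triple mutant internalises Can1. On ammonium, the first term dominates, and the drug still raises TORC1 activity. The nitrogen source therefore decides whether the deletions are informative. The proline effect has no known mechanism and rests on limited data, and a wine strain may differ. These considerations lead to the following procedure.

1. Use minimal medium at pH 6.1 with 10 mM ammonium sulfate as the sole nitrogen source. Because the background is new, pilot all five strains on proline too.
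2. Minimise the second term by omitting arginine, lysine and histidine and complementing auxotrophies genetically. Arginine transport exposes the Art1 recognition site, and the other two may do so.
3. Stop the supply of new transporter by following galactose induction with 3% glucose for an hour.
4. Give 50 µg/mL cycloheximide for three hours, keeping untreated controls.
5. Fit concentric ellipses outside and inside each cell's membrane. Calculate R = mean membrane intensity / mean internal intensity. Deleting a required adaptor prevents R from falling.
6. Check that ubiquitin conjugates at 30 minutes need the same adaptor, and that Npr1 shows a rapamycin-sensitive shift.

If growth on proline is essential, make ammonium the stimulus. In Σ1278b this acts through Bul1/2, but recycling largely cancels the loss unless YPT6 is deleted. Report the wine strain's requirements separately for each medium.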